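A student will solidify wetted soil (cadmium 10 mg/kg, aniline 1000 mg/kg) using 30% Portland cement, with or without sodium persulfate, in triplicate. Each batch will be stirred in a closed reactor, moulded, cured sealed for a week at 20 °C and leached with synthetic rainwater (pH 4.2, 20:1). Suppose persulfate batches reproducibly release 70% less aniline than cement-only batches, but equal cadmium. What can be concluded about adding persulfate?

Cement treats these two pollutants differently. Its pore water, at roughly pH 12.5 to 13, precipitates cadmium, and its hydration products bind the metal. The weakly acidic rainwater has far too little acid to overcome that alkalinity. Aniline remains a neutral, fairly soluble molecule that cement holds poorly. Persulfate is activated under alkaline conditions and can oxidise aniline, but cadmium is already Cd(II) and cannot be oxidised further. A fall in aniline with no change in cadmium therefore makes chemical sense.

Could wetting, stirring and a week of curing have lowered the release by themselves? They could cause some sorption or entrapment, but the cement-only batches go through the same steps, and closed mixing and sealed curing limit evaporation in both. To explain the result, handling would have to leave one set releasing less than a third as much as an identically handled set, in every replicate. Those shared losses are already included in the baseline, so the difference belongs to the persulfate.

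Under these conditions, adding persulfate cuts leachable aniline by 70% beyond what cement alone achieves, most likely by oxidising it, and neither improves nor impairs cadmium retention measurably.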